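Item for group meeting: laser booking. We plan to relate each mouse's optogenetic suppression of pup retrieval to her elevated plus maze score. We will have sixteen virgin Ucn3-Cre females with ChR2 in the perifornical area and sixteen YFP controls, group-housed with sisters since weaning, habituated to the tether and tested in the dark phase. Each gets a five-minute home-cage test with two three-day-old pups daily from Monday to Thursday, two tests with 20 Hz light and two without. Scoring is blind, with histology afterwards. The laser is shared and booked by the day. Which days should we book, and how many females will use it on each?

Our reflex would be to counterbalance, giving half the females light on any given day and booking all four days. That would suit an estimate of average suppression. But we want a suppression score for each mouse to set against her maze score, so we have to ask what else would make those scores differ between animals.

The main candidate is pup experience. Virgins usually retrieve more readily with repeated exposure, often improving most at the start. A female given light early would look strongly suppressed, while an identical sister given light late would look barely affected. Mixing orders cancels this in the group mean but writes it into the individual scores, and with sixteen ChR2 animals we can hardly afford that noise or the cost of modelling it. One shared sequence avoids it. That sequence must also leave us some suppression to measure, so could an unlit first test change how a female responds to light afterwards? The design alone cannot tell us. What is known comes from limited experimental evidence on perifornical Ucn3 stimulation, where a single undisturbed encounter with pups tends to establish parenting that later stimulation fails to override. A Monday baseline could push all our scores towards zero, and counterbalancing would expose half the cohort to the same risk.

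We should book Monday and Wednesday, with all thirty-two females receiving light on both days and none on Tuesday or Thursday. They must stay pup-naive until the laser is on. We expect any deficit mainly on Wednesday, when controls should be improving, so each mouse's drop from Tuesday to Wednesday, relative to the YFP change, goes against her maze score. Comparing the groups on Tuesday will show whether lingering suppression is shrinking that contrast.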